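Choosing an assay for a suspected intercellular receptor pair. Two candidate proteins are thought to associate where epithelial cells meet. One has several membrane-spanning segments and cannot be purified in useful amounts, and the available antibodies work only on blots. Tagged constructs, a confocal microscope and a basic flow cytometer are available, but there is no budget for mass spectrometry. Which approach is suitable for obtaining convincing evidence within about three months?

I would use a cell-mixing assay with confocal imaging, which needs neither purified protein nor staining antibodies.

1. Tag each protein on a cytoplasmic end, one with GFP and the other with mCherry, and confirm that both reach the surface.
2. Transfect separate 293T populations, mix them 1:1 the next day, and image 24 hours later. Look for both proteins concentrating where red and green cells meet.
3. Score about 50 contacts per condition, blind, in three experiments. Compare with each protein facing itself, untransfected cells and an unrelated membrane protein. Nectin-1 with nectin-3 makes a good positive control.
4. Co-immunoprecipitate from the mixed cultures in 1% digitonin, using your antibodies for the blots. Include populations mixed only after lysis to exclude association in the tube. Heat samples at 37°C, since boiling often aggregates multipass proteins.
5. Show that an extracellular deletion or mutation abolishes the interaction while preserving surface expression.

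If mixing is negative and the proteins naturally share a cell, the bait may need the partner in its own membrane to capture a neighbour's copy. Before ruling the pair out, repeat the pulldown with untagged partner added to the bait cells, and blot for the tag on the neighbours' copy.

If the pair is strongly adhesive, aggregation of red and green suspension CHO cells gives a quick cytometer readout, although a negative means little. If the partner has a single ectodomain, its Fc fusion can test binding to cells expressing the multipass protein.

Allow a month for constructs, a month for imaging and pulldowns, and the remainder for mutants and confirmation in an epithelial line such as MDCK.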